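A partial shutdown is easily mistaken for a complete one. In mycobacteria, changing one residue in a protein's export motif can clear it from the culture fluid while leaving plenty in detergent washes of the cells. The reason is unsettled. Anyone who checks only the fluid will accept this mutant as a blank and dismiss real surface signal. In general, absence has to be shown in the pool that the experiment depends on.

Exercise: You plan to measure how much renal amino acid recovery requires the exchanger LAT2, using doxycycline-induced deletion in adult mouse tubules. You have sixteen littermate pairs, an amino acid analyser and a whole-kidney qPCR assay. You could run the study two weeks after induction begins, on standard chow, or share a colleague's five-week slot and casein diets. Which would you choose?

Solution: Loss is being certified in one pool while function depends on another. Activity can survive in the unexamined pool and raise the supposed zero. Here mRNA corresponds to the cleared culture fluid, and membrane transporter to the protein in the washes. Long-lived tubule cells could keep reabsorbing with old LAT2, making it seem unimportant.

For LAT2 this is a suspicion. It rests on another renal transporter, LAT4, whose cortical protein is only about 30% depleted at two weeks, but 90% at five with a booster.

Although the bacterial control needs a different mutation, this deletion should improve with waiting. Take the later slot, giving 2 mg/mL doxycycline on days 0–10 and 28–30. Use pilot mice at two, four and five weeks to blot cortical and medullary membranes separately, and postpone if cortical loss falls well short of 90%. Start isocaloric 18% and 40% casein groups by day 28, since reserve capacity may conceal the defect at normal intake.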